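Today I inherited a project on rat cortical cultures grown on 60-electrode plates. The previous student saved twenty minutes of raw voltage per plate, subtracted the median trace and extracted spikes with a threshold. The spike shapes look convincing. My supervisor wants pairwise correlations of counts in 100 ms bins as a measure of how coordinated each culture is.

My counts could include background that crosses threshold on several electrodes together. The median removes only what the whole plate shares, and good shapes do not exclude the rest. I will compare coincidences within ±0.5 ms against the partner's rate times 1 ms, using local rates because cultures burst.

If the excess is widespread, I will redetect from spatially whitened voltage. With X as the live channels, high-passed at 300 Hz and median-subtracted, I decompose the covariance into EΛEᵀ and build W = E(Λ + εI)^(−1/2)Eᵀ, keeping ε small. That first estimate includes spikes, so I flag events beyond 3σ in WX and rebuild W from the unflagged parts of X. I then transform the entire recording, threshold initially at −6σ and reject anything beyond 20σ.

The evidence is slim and comes from monkey cortex, so I need to compare both versions against electrode distance, matching rates if spikes are lost. I want excess coincidences gone and waveforms intact. Any real submillisecond synchrony could be distorted too, which I will tell my supervisor.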